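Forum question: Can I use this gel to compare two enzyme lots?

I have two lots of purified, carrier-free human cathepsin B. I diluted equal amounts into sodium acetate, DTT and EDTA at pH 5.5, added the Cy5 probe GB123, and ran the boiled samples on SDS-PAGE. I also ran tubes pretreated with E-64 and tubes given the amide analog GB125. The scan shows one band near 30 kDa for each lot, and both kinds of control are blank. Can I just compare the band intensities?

Best answer: Yes, your gel can be read in the ordinary way.

These probes need extra care when serum albumin is present, as it is with cells labeled in complete medium. Non-quenched GB123 and GB125 both label albumin without needing the warhead, and the signal survives SDS-PAGE. That puts a strong band near 66 kDa in the active and inactive lanes alike, whereas the quenched probe GB119 gives only a weak one. Your tubes hold carrier-free enzyme, buffer, DTT and EDTA, so there is no albumin to label. Blank controls are just what you should expect.

Here is how to finish the comparison.

1. Confirm that both lots had the same probe concentration, incubation time and temperature, because each affects how much enzyme becomes labeled.
2. Use a scan with no saturated pixels, with both lots on the same gel.
3. Draw equal-sized boxes around the two bands, and subtract the signal from an empty area beside each.
4. Keep the control lanes in your record. The blank E-64 lanes show that labeling needs an available active site, and the blank GB125 lanes show that it needs the warhead.
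5. Divide the corrected signal of the new lot by that of the old lot. Since you used equal amounts of protein, this gives their relative probe labeling per unit of protein.
6. Repeat with independently prepared reactions, and include a short dilution series of one lot to confirm that the signal is proportional to the amount of enzyme.

With a single band and clean controls, integrating the whole lane should give practically the same ratio. You have no reason to change probes or to add a serum control. You would only need to revisit this if a future lot came with BSA as a stabilizer or you added BSA to the buffer.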